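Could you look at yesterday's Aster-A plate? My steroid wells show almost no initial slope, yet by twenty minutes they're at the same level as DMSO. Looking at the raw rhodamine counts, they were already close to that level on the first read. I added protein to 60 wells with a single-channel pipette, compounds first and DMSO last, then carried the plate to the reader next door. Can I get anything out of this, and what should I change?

You probably can't get rates from this plate, because the steroid wells seem to have finished before the first read. Pipetting 60 wells and walking next door takes several minutes, and those wells had the longest head start. A well with strong, sustained inhibition would have stayed near the starting signal. Don't call the steroids inactive either, since partial inhibition could be hidden by that delay.

Plot the first reading against pipetting order. A smooth trend running into the DMSO wells supports timing, whereas jumps tied to particular steroids suggest fluorescence or membrane effects. Testing each steroid on liposomes without protein will settle that.

Next time, work at the reader. Preincubate liposomes with compound for two minutes, then start with protein using an injector or multichannel, one column at a time, reading every 5 to 10 seconds. If you only have the single-channel, start four to six wells per run and note the delays. Put a DMSO control in every group, varying its position, and include protein-free wells to define the starting signal.

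The order matters because Aster-A premixed with excess steroid can lag and then speed up, probably as the steroid moves into the membranes, so initial slopes overstate sustained inhibition. If you see a lag with protein added last, lengthen the liposome preincubation. Even good binders may inhibit only partially in either order.

Try a few DMSO wells first, and lower the Aster-A concentration until the half-time is three to five minutes, so that a 20-second delay costs you very little of the curve.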